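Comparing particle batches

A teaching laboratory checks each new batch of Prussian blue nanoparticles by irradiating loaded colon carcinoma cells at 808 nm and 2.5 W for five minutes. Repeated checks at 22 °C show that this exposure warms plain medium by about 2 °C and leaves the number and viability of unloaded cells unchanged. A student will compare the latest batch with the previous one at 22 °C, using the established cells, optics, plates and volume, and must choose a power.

Keep the established 2.5 W setting. Tolerated power can fall severalfold when an assay moves from room temperature to 37 °C, and such a move calls for a fresh titration from about a tenth of the old value. This comparison stays at 22 °C, where the exposure has already been shown to spare unloaded cells.

Apply both batches at the same nontoxic concentration, wash, and irradiate. Include the routine untreated, light-only and particle-only controls, then compare blank-corrected viability at 24 hours relative to the untreated wells.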